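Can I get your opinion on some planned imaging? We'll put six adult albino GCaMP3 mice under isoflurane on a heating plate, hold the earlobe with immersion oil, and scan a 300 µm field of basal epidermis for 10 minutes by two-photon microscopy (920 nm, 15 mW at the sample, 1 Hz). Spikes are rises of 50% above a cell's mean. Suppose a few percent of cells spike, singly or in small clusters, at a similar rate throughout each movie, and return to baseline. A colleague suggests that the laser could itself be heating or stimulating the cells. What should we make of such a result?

Your detector reports green light from the focal volume, which depends on calcium binding to GCaMP3, on how much of the cell is in focus, and on background fluorescence. A laser-evoked spike would be real calcium, so your colleague's suggestion has to be judged from the dose and the pattern.

The main route to heating skin at 920 nm is absorption by melanin, which your albino mice lack. Water absorbs weakly there, and 15 mW scanned over 300 µm should warm the tissue by roughly a few tenths of a degree at most, whereas provoking heat responses would probably take several degrees. Nonlinear photodamage is possible in principle, but this is modest power with brief exposure of each point. If the cells were naturally silent and the laser were driving them, you would expect activity to build with exposure, recruit more of the field, or leave cells persistently bright. Sparse events that recover, at the same rate early and late, fit that poorly.

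Movement could also brighten a cell by bringing it into focus, especially in a thin basal layer. However, it would change many cells together and shift their outlines, rather than produce 50% rises in single cells beside steady neighbours. Autofluorescence from hair and keratin is essentially constant, so it could mask weak events but wouldn't create these spikes.

I would read your result as spontaneous calcium transients in basal epidermal cells under isoflurane, with the small clusters consistent with local signalling between neighbours. The laser is an unlikely cause. If your colleague wants a direct check, scan fresh fields at half the frame rate and compare them with your original movies downsampled to match. I would expect the same event rate.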